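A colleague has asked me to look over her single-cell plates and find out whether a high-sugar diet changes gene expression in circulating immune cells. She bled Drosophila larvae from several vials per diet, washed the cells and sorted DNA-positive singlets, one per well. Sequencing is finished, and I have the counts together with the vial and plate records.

If this were mouse blood, I would score haemoglobin transcripts in every well and adjust for them, since red cells without nuclei can ride through a DNA gate beside leukocytes. These cells came from fly larvae, though, and flies have no red cells or reticulocytes. There is nothing of that kind to carry over, so I need no globin term. I will filter on depth, detected genes and mitochondrial fraction, then normalise and identify the haemocyte types. Within each type, I will sum counts by vial and compare diets as usual.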